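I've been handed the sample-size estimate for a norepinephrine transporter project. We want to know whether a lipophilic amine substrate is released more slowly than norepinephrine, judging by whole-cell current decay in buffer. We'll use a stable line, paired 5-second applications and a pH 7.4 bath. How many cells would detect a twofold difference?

Before counting cells, I notice that we equate washing with removal, for a molecule that can dissolve through membranes. Whatever gets inside can come back out and occupy its target again. Our amine could do so in every cell, and more replicates would only make a false slow release look more convincing. The precedent is the serotonin transporter, where labs get mixed results, so this calls for a pilot.

First I'll see whether norepinephrine currents survive pH 5.5 and whether our blocker stops them fast enough. If so, the study runs at that pH from the start, with about 80-fold less neutral amine. Even then, a tail in buffer may be rebinding. In five or so cells, I'll compare buffer with a switch into saturating blocker within 100 ms, using each substrate at five to ten times Km. The blocker could abolish the whole difference, so I'll calculate the sample size from the scatter of the rates measured in it.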